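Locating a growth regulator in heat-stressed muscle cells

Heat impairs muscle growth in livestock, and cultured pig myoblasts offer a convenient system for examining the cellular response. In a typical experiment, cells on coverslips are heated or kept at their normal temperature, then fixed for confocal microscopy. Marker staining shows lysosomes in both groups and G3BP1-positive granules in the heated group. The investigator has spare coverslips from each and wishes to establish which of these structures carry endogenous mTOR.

An mTOR image shows only the population that the chosen antibody can detect. In arsenite-stressed human cells, Cell Signaling 7C10 reveals mTOR on lysosomes, whereas Santa Cruz sc-1549-R reveals it in stress granules. Staining with just one can therefore make an occupied compartment appear vacant, even if that antibody passes a knockdown test.

Use both reagents at each temperature. Because they share a rabbit host, apply them to separate, identically handled coverslips, pairing 7C10 with LAMP1 and sc-1549-R with G3BP1. Stain two more for Raptor with the same markers, since mTOR alone does not identify mTORC1. For each stain, express the mean intensity within the marker outline as a ratio to adjacent cytoplasm. Compare these ratios between temperatures, but do not use them to divide total mTOR between compartments.

The selectivity is documented only qualitatively and may not carry over to pig cells or heat. Include arsenite-treated myoblasts as a reference, and confirm that both signals decline after mTOR depletion. Where granules contain Raptor but no visible mTOR, try antibodies against other epitopes before reporting absence.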